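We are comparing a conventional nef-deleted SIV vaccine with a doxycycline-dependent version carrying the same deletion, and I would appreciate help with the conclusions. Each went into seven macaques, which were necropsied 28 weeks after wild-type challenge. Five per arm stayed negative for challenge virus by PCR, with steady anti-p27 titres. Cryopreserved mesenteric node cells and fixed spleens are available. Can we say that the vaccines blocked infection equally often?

Your matching totals could conceal different outcomes, because an infection that was quickly controlled can leave both PCR and antibody titres unchanged. Use the protein missing from both vaccines to look further.

1. Confirm that neither vaccine has repaired its deletion, then select Nef peptides that neither can encode.

2. Stimulate each animal's node cells with these peptides and stain for IFN-γ, TNF-α and IL-2 in CD4 and CD8 cells. Subtract medium-only background. Start at a 0.01% cutoff, going higher if event counts are low or negative controls exceed it.

3. Stain all spleens for wild-type Nef and read them blind beside uninfected, vaccine-only and challenge-only sections. T cell memory may remain where staining has gone.

4. Within each arm, tabulate overt superinfection, probable controlled or cleared infection, and no evidence of infection separately. Animals with only reproducible Nef traces belong in the middle group. Leave otherwise negative animals with incomplete or borderline results indeterminate.

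Error rates for these assays are unknown, so check for false positives in unchallenged vaccinees. Even negative results throughout cannot establish that infection was blocked.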